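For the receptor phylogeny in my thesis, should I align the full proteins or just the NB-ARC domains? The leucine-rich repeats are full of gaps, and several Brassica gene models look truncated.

Use the NB-ARC domains for the main tree. They align reliably across the family, whereas the repeats expand, contract and recombine, so many of those columns won't be homologous.

Extract the domains with hmmsearch and the Pfam NB-ARC profile, keeping sequences that cover roughly 70% or more of it. Align with MAFFT L-INS-i, check that the P-loop, kinase 2 and GLPL motifs line up, and trim lightly with trimAl in gappyout mode. Then run IQ-TREE with ModelFinder and 1,000 ultrafast bootstraps, treating 95 or above as good support. For a broad tree, root between the TIR and non-TIR groups, and for a single clade, use its sister group.

Check the truncated Brassica models before dropping them, because NLRs are often split or misannotated. Look for the remainder in the neighbouring gene, a newer assembly or RNA-seq data, or map a close full-length relative onto the locus with miniprot. Keep any with an intact NB-ARC, and list exclusions in a supplement. Important fragments can be placed on the finished tree with EPA-ng.

Full-length alignments are better within a clade of close relatives, where NB-ARC alone may give too little resolution, so build those as separate trees. Drawing each protein's domain architecture beside the tips in iTOL lets you show the repeats and truncations without letting them shape the tree.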